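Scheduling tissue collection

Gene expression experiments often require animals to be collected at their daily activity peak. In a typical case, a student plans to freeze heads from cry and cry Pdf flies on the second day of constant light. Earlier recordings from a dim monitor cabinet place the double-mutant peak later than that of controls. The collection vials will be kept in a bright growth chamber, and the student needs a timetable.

The old delay cannot set the timetable. Brighter light can move cry Pdf activity from hours after the control peak to hours before it, while cry controls scarcely shift. Record both genotypes at roughly 30, 300 and 1,000 lux, and at the chamber's own intensity, matching lamps, entrainment and temperature. Fit individual cosine peaks on day two, before rhythms fade, and take circular means. Confirm them in a second run, then collect at the times found for the intensity inside the vials. Describe any advance or delay as specific to that lighting.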